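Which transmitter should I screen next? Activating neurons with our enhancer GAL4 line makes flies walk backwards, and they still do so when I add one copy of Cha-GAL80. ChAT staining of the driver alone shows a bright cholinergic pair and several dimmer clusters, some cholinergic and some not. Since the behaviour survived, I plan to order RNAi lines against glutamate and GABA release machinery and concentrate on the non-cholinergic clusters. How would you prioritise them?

First, image the exact Cha-GAL80 genotype you tested, with a membrane reporter and a ChAT co-stain, next to siblings without GAL80. Look hardest at that bright pair, and follow its axons as well as counting somata.

Your screen assumes that all the cholinergic cells were switched off. GAL80 has to bind GAL4, however, and heavily driven neurons can keep expressing even when they contain the native protein. In the clock circuit, DvPdf-GAL4 stays active in PDF-positive s-LNvs with one Cry-GAL80 copy, although those cells have CRY and other CRY-positive cells are repressed. Whether your pair escapes is something only your own images can show.

If it is still labelled, the surviving behaviour could be cholinergic, and your screen might omit the relevant transmitter. Try two Cha-GAL80 copies or another GAL80 covering that pair, confirm the loss by imaging, and repeat the activation. If backward walking then disappears, prioritise the newly excluded cells. If it persists with the cholinergic cells verifiably dark, stain the remaining clusters for glutamatergic and GABAergic markers and order RNAi lines accordingly.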